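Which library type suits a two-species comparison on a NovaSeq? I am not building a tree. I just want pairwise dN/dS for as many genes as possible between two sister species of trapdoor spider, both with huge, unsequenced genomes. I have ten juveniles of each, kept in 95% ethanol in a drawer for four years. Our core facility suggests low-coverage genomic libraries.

Try amplified cDNA libraries from those juveniles first. Strong ethanol can leave usable RNA for years, probably through dehydration, and overlapping fragments can assemble into thousands of coding sequences. Shallow genomic reads would mostly land outside exons.

Keep vouchers, then blot a couple of animals per species and pulverize them individually over liquid nitrogen. Extract each with 900 µl of TRIzol and 8 µl of glycogen. Take the best Bioanalyzer profiles into low-input cDNA amplification, sequence, and assemble. Individual success is uncertain, so check complete and fragmented BUSCOs before committing further.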